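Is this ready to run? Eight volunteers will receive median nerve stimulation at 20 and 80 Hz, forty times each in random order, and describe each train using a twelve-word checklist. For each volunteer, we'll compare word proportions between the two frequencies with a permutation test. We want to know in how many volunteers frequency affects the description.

People choosing freely from a list can register the same change under different entries. That causes trouble when one person's entries are matched against another's: a shift from "tapping" to "buzzing" barely correlates with a shift from "pulsing" to "tingling", so agreement about the change is understated.

Your volunteers may well differ like that, but each test compares a volunteer only with themselves. Either shift would count as an effect of frequency, and all you combine across people is the outcome of their tests. Swapping one person's word columns around would leave the answer untouched.

Go ahead with the word proportions. Shuffle the frequency labels among each volunteer's eighty trials, using one statistic summed over all twelve words, and report how many volunteers show a difference.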